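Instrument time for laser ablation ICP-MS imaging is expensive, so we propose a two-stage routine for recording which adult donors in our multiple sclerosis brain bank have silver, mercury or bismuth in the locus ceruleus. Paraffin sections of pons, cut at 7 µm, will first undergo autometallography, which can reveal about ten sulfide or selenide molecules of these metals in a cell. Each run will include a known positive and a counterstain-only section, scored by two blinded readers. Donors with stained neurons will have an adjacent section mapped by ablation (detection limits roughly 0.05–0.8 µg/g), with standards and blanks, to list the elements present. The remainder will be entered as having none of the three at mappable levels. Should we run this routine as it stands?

The routine requires that every donor with mappable silver, mercury or bismuth also has stained neurons. False positive staining matters little, because ablation follows and identifies the elements. A false negative becomes a permanent entry.

Sensitivity can be estimated first. A 7 µm slice through a neuron 30 µm across represents about 5 ng of tissue. At 0.05 µg/g, it holds roughly a million atoms of one of these metals, far above the ten molecules that can seed staining. The stain is therefore amply sensitive, provided the metal is in a reactive form.

That condition is where the methods differ. Autometallography depends on accessible sulfide or selenide clusters that catalyze silver deposition, whereas ablation measures the element in any chemical form. Methylmercury, or metal bound to protein without forming such clusters, can contribute to a map without staining. The large margin helps, since converting a small fraction could suffice. However, ten molecules is a best-case limit, and nothing stated establishes that reactive clusters form and survive processing for all three metals in every donor. Selection also depends on stained neurons, while a map includes metal in neuropil, glia and vessel walls.

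An unstained set of neurons could thus come from either a donor without mappable metal or one whose metal is in another form or compartment. The controls do not separate these cases. The known positive shows that development worked on reactive deposits, the counterstain-only section helps distinguish pigment from grains, and blinded readers can score only what develops. Ablation could separate them, but it is never applied to negative donors, so the miss rate would remain unknown however many were processed.

The routine should therefore not run with its proposed final entry. Keep the two stages, but record unstained donors as "no autometallographic staining in locus ceruleus neurons; elemental content not measured." This costs no additional instrument time and reserves "none at mappable levels" for tissue that has actually been mapped.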